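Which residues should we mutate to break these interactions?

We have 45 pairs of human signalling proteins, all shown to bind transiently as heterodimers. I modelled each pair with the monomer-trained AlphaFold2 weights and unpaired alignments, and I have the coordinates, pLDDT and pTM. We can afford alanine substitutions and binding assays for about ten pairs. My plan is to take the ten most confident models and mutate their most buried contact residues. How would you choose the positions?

First settle which models are docked correctly, because a wrong pose will send you to the wrong residues. For models made this way, interface energy after constrained relaxation tends to tell you that better than confidence does.

Wrong models usually contain two well-folded chains, so their overall pLDDT can look excellent. Those chains often barely touch, which is probably why energy exposes them. Even interface pLDDT and pTM can confuse wrong poses with the moderately accurate ones that could still guide your mutations.

1. Run Rosetta FastRelax on every model so that clashes do not dominate the score. Constrain backbone and side chains to their starting coordinates, with constraint ramping off. Include input side chains, use -ex1 and -ex2, and allow hydrogen optimisation and His/Asn/Gln flips.
2. Run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. This ordering should drive your shortlist. About −16 Rosetta units or lower suggests a correct pose.
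3. Average pLDDT over residues within 4 Å of the partner, using zero if nothing touches. A value above about 84, or pTM above 0.8, adds support. Favour models that pass on both energy and confidence, but keep good-energy models whose confidence is merely middling.
4. Test the procedure on similar complexes with solved structures. Results are mixed between labs, and the cutoffs come from one benchmark and shift with interface size and relaxation protocol. Maximise sensitivity plus specificity, bootstrap by complex, and confirm that energy still beats interface area once contact-free models are removed.

Then choose your ten pairs and mutate residues that become buried on binding, avoiding each chain's own core. If two passing models of one pair disagree, pick substitutions that distinguish them, since energy is not established as the best way to rank a single pair's models.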